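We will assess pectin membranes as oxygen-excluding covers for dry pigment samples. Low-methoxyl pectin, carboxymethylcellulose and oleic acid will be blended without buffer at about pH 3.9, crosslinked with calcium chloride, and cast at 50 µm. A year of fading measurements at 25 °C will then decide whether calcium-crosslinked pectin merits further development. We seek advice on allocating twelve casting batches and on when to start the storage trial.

All twelve batches would share one source of crosslinker, yet the verdict would cover the whole material. Replication cannot reveal a handicap common to every replicate, and a salt can impose one by moving the pH away from where its active ion binds well.

With calcium chloride, this blend should settle near pH 3.5. That is pectin's pKa, so roughly half its carboxyl groups would be unavailable for ionic bridging. The team could spend a year measuring a needlessly permeable cover very precisely, and then reject pectin.

The choice of calcium salt can itself alter the oxygen barrier. Propionate gives a casting pH near 4.8 and can give lower permeance, probably because about 95% of the groups are then ionized. Experience across laboratories is mixed, so this should be settled before storage begins. I would assign six batches to chloride and six to anhydrous propionate, using 1.68 g of the latter per gram of anhydrous chloride to keep calcium equal. Interleave the casting days and record each cooled solution's pH. Measure oxygen permeance at the storage humidity, multiply by thickness, and treat the batch as the replicate. Start the year with propionate covers if their advantage holds.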